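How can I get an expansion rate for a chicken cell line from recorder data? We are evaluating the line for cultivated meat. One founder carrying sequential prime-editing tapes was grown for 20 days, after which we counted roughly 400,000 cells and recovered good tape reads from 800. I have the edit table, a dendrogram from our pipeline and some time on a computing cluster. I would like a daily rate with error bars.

These records arise because each insertion permanently fills one position and opens the next. Daughters inherit the tape and extend it, so relatives share its leading edits.

That means a cell placed in the wrong family leaves the family's ancestor with almost no edits it could have carried. If you lock your dendrogram and re-date it with an editing model, divisions can pile up near day zero, and growth can come out at over twice its real value. Misplaced cells are the suspected cause. Evidence is sparse, and your error could differ in size or direction, so do step 5 whichever route you take.

1. Let the topology and dates vary together. SciPhy in BEAST 2 does this. Use tape-specific editing rates, unequal insertion probabilities and a birth-death-sampling prior with a 20-day origin. Reserve about a fortnight. A random subset should finish sooner, with wider intervals.
2. If your allocation is too small, make a UPGMA tree from order-aware distances and multiply all branches by 20 divided by the root height. Fit the population model without changing those times. Your error bars will leave out tree uncertainty, and splits may be dated early. Distrust this shortcut if tapes saturated early or editing speed drifted.
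3. Leave the sampling fraction free, then repeat with it fixed at 800/400,000 = 0.002. The counted value can bias growth, possibly because recovered cells are not a uniform sample. Read the fitted fraction as an effective value.
4. Quote net growth, r = birth − death, with its 95% interval. The data can determine r, but cannot separate birth, death and sampling.
5. See whether exp(20r) is near 400,000 and whether ln(2)/r matches the doubling time from routine passaging. If you let growth vary over time, still check both, since absurd early growth can produce the correct total.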